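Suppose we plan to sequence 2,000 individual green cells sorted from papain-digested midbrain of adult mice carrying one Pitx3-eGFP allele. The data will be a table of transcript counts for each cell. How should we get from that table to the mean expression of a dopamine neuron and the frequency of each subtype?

A type's sequenced share is proportional to its tissue share multiplied by its recovery rate, so counts give frequencies only if recovery is equal. Yet cells low in dopamine transporter (Dat) can exceed half of those sequenced, versus an estimated tenth in tissue. Losing fragile Dat-high neurons probably explains this, though tissue undercounting may contribute.

About half the sorted Dat-low cells lack dopamine markers, so an overall mean could include ½ × ½ = ¼ non-dopaminergic cells.

Therefore, cluster the cells, average only Th-expressing clusters, and count subtype frequencies in age-matched sections.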